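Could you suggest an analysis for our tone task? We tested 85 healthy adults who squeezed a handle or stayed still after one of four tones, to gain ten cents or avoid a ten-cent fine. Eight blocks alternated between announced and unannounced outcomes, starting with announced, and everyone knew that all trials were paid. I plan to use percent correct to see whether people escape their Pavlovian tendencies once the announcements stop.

Plan for the measured bias to grow. Without outcomes, people tend to withhold responses mainly to loss cues, which widens the gap between win and loss tones. Percent correct can improve at the same time, so it cannot answer your question. Growth of about 40% is plausible, though poorly established and uncertain for tones.

1. Tabulate the four accuracies by person and block. Look for steady go-to-win, worse go-to-avoid, slightly better nogo-to-win and clearly better nogo-to-avoid.
2. Score bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), keeping block types apart.
3. Run a mixed model crossing action, valence, block type and centered block number. Assign +0.5 to nogo, avoid and unannounced, and −0.5 otherwise. A positive action × valence × block type coefficient indicates growth. Let it vary by participant if the fit allows.
4. Verify it with logistic regression on single trials.
5. Leave the cause open, since diminished perceived control and simple reluctance to squeeze both fit. To investigate, compare learning models that let Pavlovian weight, go bias or both change with block type.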